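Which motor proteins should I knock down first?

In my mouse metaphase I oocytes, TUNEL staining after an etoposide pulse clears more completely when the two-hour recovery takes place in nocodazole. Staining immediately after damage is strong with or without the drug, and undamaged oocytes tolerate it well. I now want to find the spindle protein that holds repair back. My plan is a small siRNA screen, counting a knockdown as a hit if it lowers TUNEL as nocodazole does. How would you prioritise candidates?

Hold off on the siRNAs, because there may be no brake on repair to find. When damaged oocytes recover without microtubules, their bivalents become disorganised, and TUNEL can end up lower than in repairing controls while plenty of damage remains. The likely explanation, still an inference, is that the enzyme cannot get to the breaks. Your hit rule could select knockdowns that merely make damage harder to see.

Your controls would look fine either way. The structural change needs both damage and spindle loss, and it shows up over recovery. Microtubules also bring the repair-promoting CIP2A–MDC1–TOPBP1 complex from poles to chromosomes, so removing them is unlikely to speed repair.

Look for disorganised bivalents on your existing slides today, and then test the premise.

1. Set up undamaged, freshly damaged and recovered groups, with and without nocodazole, and save some of each for comets.
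2. Count the fractions of cruciform bivalents and normal SMC3 and SMC4 axes. Don't trust brightness comparisons across groups that differ.
3. Run alkaline comets, where lysis makes enzyme access irrelevant. Add neutral ones if you mean double-strand breaks specifically, because alkaline conditions also reveal single-strand lesions.
4. Work out (recovered − undamaged)/(freshly damaged − undamaged) for both assays in every replicate. You have improved repair only if the comet fraction is also below the control's. Persistent tails alongside dim, disorganised bivalents mean missed damage.
5. Measure the chromosome-to-pole ratio of phosphorylated MDC1, expecting nocodazole to weaken its rise. Taxol gives you a contrast with stabilised microtubules and less structural disruption.

If you still screen, drop nocodazole as the positive control for repair, score structure after damage and recovery for each knockdown, and confirm hits by comet. Whether motor depletion causes the same artefact needs testing, and no correction factor exists. For now, report probable under-labelling, since TUNEL alone shows neither enhanced nor impaired repair here.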